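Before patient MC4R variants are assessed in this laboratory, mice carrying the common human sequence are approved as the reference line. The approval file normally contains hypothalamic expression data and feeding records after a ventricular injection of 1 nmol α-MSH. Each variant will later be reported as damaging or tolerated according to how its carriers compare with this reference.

1. Find the smallest α-MSH dose that reliably reduces feeding in wild-type littermates. Try 40 pmol, but confirm it, because supporting evidence is limited.
2. Give both genotypes vehicle, that dose, and fivefold more. Even 200 pmol can make an insensitive receptor look normal, so the higher dose serves as the positive control.
3. Test the genotype-by-dose interaction. A shortfall only at the lower dose indicates reduced sensitivity.
4. Settle this before classifying variants, because a variant that matches an impaired reference may itself function poorly in mice.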